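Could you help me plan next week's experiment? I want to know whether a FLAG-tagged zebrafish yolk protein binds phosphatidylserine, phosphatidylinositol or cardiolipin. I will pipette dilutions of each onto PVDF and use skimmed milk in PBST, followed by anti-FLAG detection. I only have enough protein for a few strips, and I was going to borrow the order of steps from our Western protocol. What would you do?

Change the order, because blocking first, though right for Westerns, can leave lipid spots on hand-spotted PVDF weak, inconsistent or missing. Stir your protein at 1–5 µg/mL into fresh 5% milk in PBST, drop the dried strips straight in, and rock for 1.5 hours at room temperature. Then wash and apply your antibodies. Expect clearer, more repeatable spots, perhaps partly from the longer binding time. Include solvent, a nonbinding lipid, an unrelated FLAG-tagged protein and a known binding pair. Save some protein to confirm any new hit by microscale thermophoresis.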